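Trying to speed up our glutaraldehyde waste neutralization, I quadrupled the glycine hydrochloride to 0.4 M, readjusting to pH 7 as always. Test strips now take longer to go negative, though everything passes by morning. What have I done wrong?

Probably nothing serious. My best bet is the extra salt. Glycine hydrochloride at 0.4 M needs about 0.4 mol of NaOH per liter to reach neutrality, leaving you with 0.4 M NaCl. Salt can slow the reaction of amines with glutaraldehyde enough to outweigh the extra amine, while still letting it finish by morning. Go back to 0.1 M for now. The best dose depends on the amine and the waste, so check it in yours.

The mixture may also not be staying at pH 7. Only unprotonated glycine reacts, which is about 0.25% of it at that pH, and it barely buffers there. The reaction releases acid, and any shortfall in base matters more now too.

The other candidate is the strips. Concentrated glycine, the extra salt or the yellow-brown reaction products may distort the color, so disposal-ready waste could still look positive.

To tell them apart, split one batch into five small portions in the hood. Treat them with your glycine hydrochloride at 0.1, 0.2 and 0.4 M, at 0.1 M plus 0.3 M NaCl, and at 0.4 M held at pH 8.5 to 9. Check the pH and strips at 5, 30, 60 and 120 minutes, since an overnight reading hides differences in speed. If added NaCl slows the 0.1 M portion at the same pH, salt is contributing. If the plain 0.4 M portion turns more acidic and the alkaline one clears quickly, suspect pH. Test the strips in the glycine solution alone and in fully treated waste diluted fourfold, with and without a known glutaraldehyde spike.

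For the next batch, I'd use free glycine, which brings no chloride and needs much less base, at two or more moles per mole of glutaraldehyde. That is about 15 g per liter for each 1% of glutaraldehyde. Bring the mixture to pH 8.5 to 9, stir, and readjust after 15 minutes. Once it tests negative, return it to your permitted discharge pH.

If that is still too slow, sodium bisulfite at 2 to 3 g per gram of glutaraldehyde works quickly, provided your waste rules allow it. Use the hood and keep acid away, since it releases sulfur dioxide. Meanwhile, keep the overnight hold. Anything containing cacodylate remains hazardous waste whatever the strip says.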